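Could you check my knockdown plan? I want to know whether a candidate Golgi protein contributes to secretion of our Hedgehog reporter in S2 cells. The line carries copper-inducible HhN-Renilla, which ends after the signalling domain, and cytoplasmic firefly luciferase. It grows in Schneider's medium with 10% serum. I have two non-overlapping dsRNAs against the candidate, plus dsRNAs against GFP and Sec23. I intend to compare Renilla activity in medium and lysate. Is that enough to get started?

Yes, go ahead in your usual medium. Cholesterol supply becomes a concern when S2 cells overexpress full-length Hedgehog. They cannot make the sterol needed for its self-cleavage, so precursor can accumulate and depress apparent secretion. Your reporter ends after the signalling domain and never undergoes that reaction, so there is no reason to supplement it.

1. Treat replicate wells with each dsRNA, using GFP as the negative control. Sec23 is a suitable positive control because HhN export is sensitive to COPII depletion.
2. After your normal knockdown period, replace the medium and induce all wells for the same time.
3. Spin the collected medium to remove cells, and lyse the corresponding cultures.
4. Calculate R = medium Renilla activity/lysate Renilla activity, accounting for the fraction of each sample assayed. Divide by the mean R of the GFP controls.
5. Check firefly activity for cell loss or leakage, and confirm depletion of the candidate.

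A reproducible drop with both dsRNAs in healthy cells supports a role in HhN secretion. Keep the claim to HhN, since full-length Hedgehog traffics differently.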